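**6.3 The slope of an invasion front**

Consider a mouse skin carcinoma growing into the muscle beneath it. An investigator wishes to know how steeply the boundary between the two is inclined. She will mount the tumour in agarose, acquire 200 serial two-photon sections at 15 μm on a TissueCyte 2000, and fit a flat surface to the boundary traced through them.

Such a surface combines anatomy with drift. Agarose-embedded tumours imaged on this instrument shift laterally by up to a few hundred microns over a stack, even though successive planes register within some 20 μm. The tissue alone cannot reveal which slope is real.

Spheres can, because their slices are concentric. Embed 90 μm fluorescent beads around the tumour, estimate every plane's offset from matched bead centres, and graph both lateral axes against depth. Remove offsets common to all sides, then verify that beads withheld from the estimate appear upright. Finally, confirm the slope by independent imaging before reporting it.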